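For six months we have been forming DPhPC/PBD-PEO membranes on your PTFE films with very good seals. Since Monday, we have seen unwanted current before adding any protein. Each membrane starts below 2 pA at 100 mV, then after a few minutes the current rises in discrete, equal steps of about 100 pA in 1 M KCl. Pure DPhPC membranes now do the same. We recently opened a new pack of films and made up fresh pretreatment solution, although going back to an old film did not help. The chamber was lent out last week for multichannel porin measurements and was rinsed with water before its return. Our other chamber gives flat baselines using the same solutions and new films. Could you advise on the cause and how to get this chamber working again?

The likeliest cause is porin left in the chamber from last week's loan. Equal steps indicate individual channels inserting, and water does not remove adsorbed membrane protein. Your other chamber's flat baselines clear the new films and solutions. Ask the borrowers whether about 1 nS in 1 M KCl fits their porin.

- Dismantle the chamber and discard the film and grease. Replace any O-rings, tubing and agar bridges, and clean or replace stir bars and electrodes that went with it.

- Soak the body for an hour in warm 1 to 2% Hellmanex or SDS, and brush the wells and ports. Rinse very thoroughly with hot water, ultrapure water and then ethanol if the material allows (not acrylic).

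- Dry, fit a new film and pretreat as usual. Run a protein-free DPhPC membrane at 100 mV for an hour, with stirring, and repeat on a second membrane.

If equal steps return, soak the body in fresh 10% household bleach for 30 minutes, keeping electrodes and metal parts out, then rinse extensively. Irregular noise or fragile membranes suggest leftover detergent and call for more rinsing.

Should the steps survive that, replace the chamber or reserve it for that porin. Keep its accessories away from your good chamber, and discard any film reused from it, as these can carry the protein across.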